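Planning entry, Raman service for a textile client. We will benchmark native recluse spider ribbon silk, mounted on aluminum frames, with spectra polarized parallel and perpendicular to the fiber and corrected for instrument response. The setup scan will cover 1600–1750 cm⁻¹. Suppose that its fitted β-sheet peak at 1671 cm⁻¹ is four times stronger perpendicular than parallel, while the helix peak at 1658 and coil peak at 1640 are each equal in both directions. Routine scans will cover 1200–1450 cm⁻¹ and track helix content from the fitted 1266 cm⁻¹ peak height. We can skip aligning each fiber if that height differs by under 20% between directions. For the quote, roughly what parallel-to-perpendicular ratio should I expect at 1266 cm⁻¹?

Start with what the light reports in each window. The setup scan measures amide I, mostly stretching of the carbonyl bond, which points across a protein strand. A β-sheet signal four times stronger perpendicular therefore means that the strands lie mainly along the fiber. Routine scans measure amide III, a mixture of C–N stretching and N–H bending. For those same strands, it should be strongest in the parallel direction.

It is tempting to say that the helix peak is equal both ways at 1658, so it must be equal at 1266. That follows if the helices are randomly oriented and both fitted peaks count only those helices. However, equal intensities can also come from ordered bonds at an intermediate tilt, and a different vibration need not share that balance.

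Next, follow the signal into the fitting program, which sorts it by position and knows nothing about structure. Extended, aligned segments can be counted near 1671 in the first window, yet contribute near 1266 in the second. The strong β-sheet band around 1220–1245 can also spill into that height. As an illustration, if a third of the perpendicular height came from aligned material that scatters four times more strongly in parallel, the overall ratio would be two. Even a share of 7% would use up your 20% allowance.

The instrument's own preference for one polarization has already been corrected, and the aluminum frame adds no Raman band here. Ribbon thickness cancels when you compare the same spot. None of these changes the estimate.

Expect a parallel-to-perpendicular ratio of roughly 2 at 1266 cm⁻¹, and quote for aligning every fiber. The size is a judgment, and 1.3 to 3 would not surprise me. I am moderately confident that the difference will exceed your 20% limit.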